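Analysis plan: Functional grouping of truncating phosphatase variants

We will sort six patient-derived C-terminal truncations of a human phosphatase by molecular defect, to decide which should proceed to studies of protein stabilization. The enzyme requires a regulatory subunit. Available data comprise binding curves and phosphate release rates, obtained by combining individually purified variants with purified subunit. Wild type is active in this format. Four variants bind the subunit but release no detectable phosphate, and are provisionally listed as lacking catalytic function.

No variant will be classed as catalytically defective until it has been co-expressed with the regulatory subunit. The subunit could protect newly made phosphatase from aggregation, and wild type might recover from its absence when truncations cannot, even though they bind. Mixing alone could thus exclude the very variants worth stabilizing.

Wild-type and variant complexes will be captured through an N-terminal phosphatase tag, freed of aggregates by size exclusion, and quantified on calibrated gels. Both kinds of preparation will be assayed at matched enzyme concentration, with subunit added to a plateau. Subunit alone and a co-expressed inactive mutant will define background. The endpoint will be initial rate per enzyme divided by the wild-type value for that route.

Variants active only after co-expression will be labeled probable assembly defects and advanced, with kinetics to assess how complete the rescue is. Those active both ways will be labeled functional in vitro. Those inactive both ways will count as probable catalytic defects only if unaggregated complexes formed, and otherwise as unresolved. Because precedent is sparse, assignments will need confirmation in cells.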